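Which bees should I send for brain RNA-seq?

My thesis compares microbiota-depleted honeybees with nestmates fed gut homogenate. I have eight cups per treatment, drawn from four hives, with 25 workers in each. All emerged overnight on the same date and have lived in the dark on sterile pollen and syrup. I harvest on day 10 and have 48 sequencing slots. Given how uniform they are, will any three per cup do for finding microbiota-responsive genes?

**Best answer:** Caged workers mature at different rates, so by day 8 some are forager-like and others nurse-like, darkness notwithstanding. One cup may have no forager-like bees and its neighbor over half. State can mark roughly ten times more brain genes than microbiota, so an unlucky draw could dominate your results.

Collect extra bees randomly, along with pollen-filled nurses and returning pollen foragers from your hives. Weigh bodies and guts, and grade the hypopharyngeal glands blind, 1 to 5, while removing brains. Above all, save each gutted abdomen at −80°C without washing or grinding it.

Give each abdomen ten minutes in hexane, reduce to about 100 µL, and run GC–MS. Convert hydrocarbon peaks to fractions of their total and build a Ward tree from Euclidean distances. Your hive bees identify the branches, and low weights and small glands corroborate the forager-like one.

Now pick your 48 with equal state mixtures per treatment, and model treatment, state and batch, with cup within hive random. However, if a binomial mixed model shows that colonization changes state, pick randomly and report results both with and without state.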